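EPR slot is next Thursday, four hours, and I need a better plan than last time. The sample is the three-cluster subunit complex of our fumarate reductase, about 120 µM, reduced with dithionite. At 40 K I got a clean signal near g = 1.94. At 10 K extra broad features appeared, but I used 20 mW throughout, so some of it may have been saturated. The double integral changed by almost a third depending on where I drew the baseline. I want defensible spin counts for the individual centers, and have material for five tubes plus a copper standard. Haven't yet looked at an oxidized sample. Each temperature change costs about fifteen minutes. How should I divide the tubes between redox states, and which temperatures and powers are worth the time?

I'd use two oxidized tubes, two dithionite-reduced tubes and one more strongly reduced tube, at just two temperatures.

- Start at 40 K for about 70 minutes. Count the [2Fe-2S] signal in the reduced tubes, starting near 1 mW. Run the copper standard here, checking its saturation separately.
- Move to 10 to 12 K for about 50 minutes on the oxidized pair. Count the [3Fe-4S] signal near g = 2.02, starting near 0.1 mW. Prepare these with ferricyanide and desalt before freezing.
- Stay there for 70 minutes on the reduced tubes, using wide sweeps at around 1 to 2 mW. Estimate [4Fe-4S] as the total minus the 40 K count, keeping the [2Fe-2S] signal unsaturated too.

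That leaves 50 minutes for cooling and overruns. For each signal, test three powers in fourfold steps and integrate only where amplitude scales with the square root of power. Correct for temperature, power, gain and g value.

Dithionite may incompletely reduce the low-potential [4Fe-4S] center, so prepare the fifth tube at pH 9, if tolerated, with a trace of methyl viologen. Coupling to the reduced [3Fe-4S] center also broadens it, so report that count as a lower limit if it remains baseline-sensitive.

Bring a matched buffer tube and subtract its spectrum at both temperatures, which is your best remedy for the baseline problem.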